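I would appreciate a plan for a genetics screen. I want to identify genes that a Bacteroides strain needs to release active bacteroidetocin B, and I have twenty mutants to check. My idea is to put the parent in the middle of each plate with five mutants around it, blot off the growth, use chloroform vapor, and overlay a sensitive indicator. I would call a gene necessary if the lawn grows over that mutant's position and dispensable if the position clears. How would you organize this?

Take the parent off the shared plates first. Under this procedure, strains making bacteroidetocin B often inhibit in irregular streaks and patches, which can lie far from the producer. Activity from the parent could land over an inactive mutant and hide the very defect you want. An active mutant could also look defective because it lacks a neat halo. The reach of these patches has not been established, so a wider ring will not reliably protect you.

Any mutant that retains production poses the same problem for its neighbors. With only twenty to check, I would go straight to individual plates.

1. Spot each mutant alone on duplicate plates, and do the same for the parent. This matters most, because it leaves only one possible source in each dish.

2. Incubate an unspotted plate with every batch.

3. Outline each spot on the underside before removing the cells.

4. Blot, chloroform, and overlay every plate identically, including the unspotted one. It will reveal any gaps caused by handling.

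5. Examine each lawn from edge to edge, and record inhibition as present or absent, whatever its shape. Do not call a mutant partly defective because its streak is short, since streaks do not measure potency.

6. If streaking interferes with reading, try pouring the next overlays without swirling. This may help, although it is unsettled whether the overlay or the blotting spreads the peptide.

7. Check the controls before making calls. If the unspotted plate has gaps, or the parent fails to inhibit, fix the assay and repeat the batch.

With a clean blank and an active parent, score any mutant that reproducibly gives compact zones or stray clearing as still producing. Take those whose lawns remain intact on both plates into complementation tests as your candidates for lost activity.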